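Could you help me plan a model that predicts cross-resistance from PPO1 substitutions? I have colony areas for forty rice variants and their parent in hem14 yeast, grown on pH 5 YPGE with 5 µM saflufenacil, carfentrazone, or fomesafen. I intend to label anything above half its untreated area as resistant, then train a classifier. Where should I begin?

Begin with the labels, because your parent may qualify as resistant too. Yeast often needs doses hundreds of times the enzyme IC50, and pH pushes these compounds in opposite directions. Retest the parent at pH 3 and 6 with twofold dose increments. Tentative centers are 500 µM for saflufenacil (best tried at pH 3) and 100 µM for carfentrazone (pH 6). Remeasure the variants, with matched solvent controls, where each herbicide nearly eliminates parental growth. Should fomesafen fail at both, treat its labels as missing until you have enzyme data. Then train.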